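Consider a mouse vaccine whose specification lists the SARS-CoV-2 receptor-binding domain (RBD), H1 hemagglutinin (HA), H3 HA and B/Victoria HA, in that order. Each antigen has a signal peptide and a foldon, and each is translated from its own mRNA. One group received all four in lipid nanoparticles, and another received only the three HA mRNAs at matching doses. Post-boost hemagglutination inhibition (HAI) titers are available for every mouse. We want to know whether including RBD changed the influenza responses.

Compare the groups directly, strain by strain, using mean log2 titers. To see why that suffices, follow a titer back to its source.

A ribosome makes a protein, the protein folds, and the mouse raises antibodies against it. When several antigens share one foldon-linked chain, a domain ahead of B HA can weaken the response to B and sometimes its neighbor. That design calls for B first and additions last. Here, however, each antigen comes from its own mRNA. B HA already follows its own signal peptide, and its place in the specification has no physical meaning. Nothing needs rearranging.

The serum is then diluted in twofold steps, and the titer is the reciprocal of the last dilution that inhibits agglutination. One step is therefore one log2 unit, which leads to the usual calculation.

1. Take log2 of each mouse's titer. Treat values below detection consistently, for example as half the lowest measurable titer, and report how many there are.
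2. For each strain, subtract the control group's mean from the four-antigen group's mean to obtain d.
3. Calculate the standard error as SE = sqrt(s1²/n1 + s2²/n2), where s and n are each group's log2 standard deviation and size.
4. A difference of logarithms is the logarithm of a ratio, so the geometric mean titer ratio is 2^d.
5. Calculate the 95% confidence limits as 2^(d − t × SE) and 2^(d + t × SE), taking the critical t value with Welch's degrees of freedom.

Report all three ratios with their intervals. A ratio near one with a narrow interval supports a preserved response, whereas a wide interval leaves the question open. Finally, measure RBD-binding IgG to confirm that the added component is immunogenic.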